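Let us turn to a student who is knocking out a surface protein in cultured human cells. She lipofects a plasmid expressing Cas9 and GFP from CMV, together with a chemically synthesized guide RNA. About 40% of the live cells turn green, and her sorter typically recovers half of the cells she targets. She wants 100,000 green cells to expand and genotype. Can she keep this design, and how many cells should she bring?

Ask yourselves what has to be transcribed from that plasmid. There is reason for care when a transiently delivered plasmid carries both a strong Pol II cassette and a Pol III gene. With suppressor tRNAs, that arrangement can leave far fewer cells showing activity even though the marker looks fine. Whether guides expressed from U6 suffer similarly is unsettled, and those vectors often work well enough.

But where does her guide come from? It was made on a synthesizer. It enters the cell as finished RNA, so there is no Pol III gene for the CMV cassette to affect. She has no reason on that account to move GFP or weaken its promoter.

She goes ahead with the ordinary calculation. Divide the cells wanted by the positive fraction times recovery. One hundred thousand divided by the product of 0.4 and 0.5 is half a million cells, plus a little for handling. She sets the gate using untransfected cells, sorts, expands, and sequences the target alongside a control, as she would for any knockout.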